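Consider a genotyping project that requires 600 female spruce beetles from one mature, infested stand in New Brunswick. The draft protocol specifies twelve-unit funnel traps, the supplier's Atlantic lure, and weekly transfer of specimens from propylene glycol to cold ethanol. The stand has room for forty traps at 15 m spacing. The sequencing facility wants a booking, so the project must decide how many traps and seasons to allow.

DNA decay is the first objection most readers raise, but propylene glycol preserves it adequately between weekly visits.

The schedule really rests on catch per trap, which rests in turn on an off-the-shelf copy of the animal's own signal. Populations of a widespread species need not all use the same mixture. If the copy fits the residents badly, the low yield looks like a fact of nature, and planners compensate with more equipment and more years.

Here the copy is the frontalin-based Atlantic lure, which brings in about 25 beetles per trap or fewer, of both sexes together. Forty traps would give at most around 1,000 beetles, and could easily leave the project short of females and waiting for another flight.

Change the bait before doing the arithmetic. Use MCOL, seudenol and spruce terpenes, with no frontalin. Total catches are roughly four to eleven times as high, probably because this mixture matches eastern pheromone production. Females gain somewhat less and make up only 20 to 30 percent of the catch. Taking the low figures, 95 beetles per trap at 20 percent gives 19 females, so 600 requires 32 traps. Since these yields have a narrow basis, fill all forty positions and book provisionally for one season. Confirm the booking once eastern larch beetles have been sorted out and the females counted.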